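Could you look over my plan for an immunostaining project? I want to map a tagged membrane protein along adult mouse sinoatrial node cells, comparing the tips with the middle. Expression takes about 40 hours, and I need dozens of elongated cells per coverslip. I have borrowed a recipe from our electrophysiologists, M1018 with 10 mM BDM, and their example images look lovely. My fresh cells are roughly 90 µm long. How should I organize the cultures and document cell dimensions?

Change the supplement to 20 µM (S)-nitro-blebbistatin, which maintains both length and the proportion of spindles. In BDM, expect shortening and rounding by 40 hours, as in plain medium. The few cells that keep their looks may satisfy someone patch clamping, but you need dozens with tips. Ordinary blebbistatin near 6.5 µM also holds length, although it loses some spindles and adds autofluorescence.

1. Plate on laminin with the drug and 10% serum.
2. After four hours at 37°C, change to serum-free medium containing the drug and your vector.
3. Photograph random wide fields at 0 and 40 hours, recording cells per field.
4. Report elongated cells as a percentage of all cells, rounded ones included. Give midline lengths too, saying which cells you measured.
5. Compare membrane HCN4 staining with that of fresh cells.

Support for this choice is limited, and other labs report mixed outcomes. Check it first by dividing about three isolations among the three supplements and plain medium, then work out how many coverslips you need.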